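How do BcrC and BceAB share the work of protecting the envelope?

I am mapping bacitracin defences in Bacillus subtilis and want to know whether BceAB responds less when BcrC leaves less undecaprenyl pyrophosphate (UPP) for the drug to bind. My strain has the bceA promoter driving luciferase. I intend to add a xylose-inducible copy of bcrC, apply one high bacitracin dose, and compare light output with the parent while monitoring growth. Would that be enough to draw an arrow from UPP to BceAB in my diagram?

No. Base the arrow on a bcrC deletion and a drug-specific change in EC50, the dose giving half-maximal signal.

In B. subtilis, an extra, induced bcrC cuts the high-dose signal by more than half, but it also lowers the response to mersacidin, which binds lipid II. Growth, viability and the bacitracin EC50 stay the same, so your growth check would give no warning. The dimming is probably a general effect. Not every lab gets the same results, so test this in your background as follows.

1. Delete bcrC in the reporter strain. The cells survive because they have a second UPP phosphatase.
2. Give exponentially growing parent and mutant cultures triplicate dose series of bacitracin and mersacidin, including zero drug. Extend the bacitracin series well downward, since deletion lowers its EC50 roughly 100-fold without detectably altering the mersacidin response.
3. For a practical readout, divide luminescence by optical density and average the values at 25, 30 and 35 minutes after dosing.
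4. Scale each strain's response from 0 to 100%, fit variable-slope curves against log dose, and compare EC50 values with an extra sum-of-squares F test. Inspect the raw curves too, because scaling conceals differences in height.
5. BceAB controls its own production, so confirm any shift with bceAB under an independent promoter.
6. If you still want the overproducer, run both drugs on one plate against an empty-vector strain given equal xylose. Use it only if the bacitracin EC50 rises while the mersacidin response holds steady. Otherwise, call it inconclusive and rely on the deletion.

UPP buildup is the likely reason for the deletion's effect, although this assay does not measure the pool. Draw your arrow if the bacitracin curve moves, the mersacidin curve stays put, and the shift survives the promoter swap.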